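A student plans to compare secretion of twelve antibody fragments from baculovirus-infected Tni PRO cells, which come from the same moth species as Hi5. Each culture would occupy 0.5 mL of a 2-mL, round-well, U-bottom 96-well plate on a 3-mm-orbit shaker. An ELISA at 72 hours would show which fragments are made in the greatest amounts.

1. Set 1,200 rpm and hold it after infection. Why does this come first?

At lower speeds in such plates, the related Hi5 line and swollen, infected Sf9 can settle, so plan for that here.

2. Could a gentler setting be borrowed from healthy Sf9 cultures?

Their growth does not show that these infected cells would stay suspended.

3. How should the student decide about slowing down?

Run infected cells at both speeds for 48-72 hours, counting upper liquid immediately after stopping and after resuspension. Slow down only if those counts agree and growth, viability and secretion hold up. Otherwise, keep 1,200 rpm.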